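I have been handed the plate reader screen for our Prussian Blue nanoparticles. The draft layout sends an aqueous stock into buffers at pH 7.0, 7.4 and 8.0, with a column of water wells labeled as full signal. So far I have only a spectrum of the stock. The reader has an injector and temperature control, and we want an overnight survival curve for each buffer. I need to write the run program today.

The absorbance of intact Prussian Blue depends on pH. Going from water to pH 7.4 reversibly blue-shifts the band and lowers it by something like 20% in seconds, whereas decomposition generally needs hours. If the water wells define full signal, my curves will show losses that never happened. The step also varies with pH, so the three buffers cannot share a reference.

Each well therefore needs its own starting value in its own buffer. Filling the whole plate first would be too slow. I will equilibrate the buffers in the reader, then inject, shake and read in groups small enough to catch every well within a minute.

I will stay at 690 nm, subtract matching particle-free wells, and compute 100 × later absorbance / first absorbance for each well. The water column becomes a stability control only.

I do not know how fast our particles decay at pH 8.0, so I will read frequently at first and extrapolate to injection time if the slope is steep. Spare wells will let me check for pH drift.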